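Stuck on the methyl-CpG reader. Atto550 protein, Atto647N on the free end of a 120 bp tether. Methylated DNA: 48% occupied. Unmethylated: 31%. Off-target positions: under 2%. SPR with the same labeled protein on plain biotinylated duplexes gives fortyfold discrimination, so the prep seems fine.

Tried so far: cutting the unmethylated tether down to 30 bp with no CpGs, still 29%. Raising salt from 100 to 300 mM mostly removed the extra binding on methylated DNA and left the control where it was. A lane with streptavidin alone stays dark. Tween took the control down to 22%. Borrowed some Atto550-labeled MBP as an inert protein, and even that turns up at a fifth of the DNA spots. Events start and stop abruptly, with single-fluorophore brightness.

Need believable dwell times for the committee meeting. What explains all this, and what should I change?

The Atto550 on your protein is most likely sticking to the Atto647N on the DNA. Both dyes are fairly hydrophobic, which explains why the background ignores DNA length, CpGs and salt but responds to Tween. MBP shares only the label with your reader, and the SPR duplexes had no dye. A single dye sticking also gives abrupt, single-fluorophore events. The salt-sensitive extra binding on methylated DNA is probably your real signal.

The quickest test is to flow Atto550 MBP over the same tether with and without Atto647N, at matched loading, and count landings per field. They should largely vanish without the marker. If they persist, Atto550 is sticking to the DNA itself, and the protein label has to change.

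I'd make these changes, in order:

- Cut the marker off before adding protein. Remake both substrates with a unique restriction site, such as NdeI, about six bases from the labeled end. Map the DNAs with minimal bleaching, digest in the chamber until spot loss plateaus, and wash. Correct drift with fiducial beads and score binding at the saved positions, excluding spots that stayed fluorescent. Bleaching Atto647N is unreliable because the bleached dye stays attached.

- Alternatively, replace the DNA marker with Alexa 488, or Alexa 647 if you need red, on both substrates. These sulfonated dyes are much less sticky, and a new oligo leaves your validated protein untouched. Include the restriction site anyway, and skip digestion if cut and uncut DNAs behave alike.

- If time is short, use your plain biotinylated SPR duplexes. Tether them sparsely and identify sites by repeated binding, with unmethylated DNA in the next lane. This gives dwell times, though not the fraction of DNAs occupied.

- If background remains, relabel the protein with a sulfonated dye such as sulfo-Cy3. Keep the Tween and return to 100 mM salt.

Before collecting, confirm that MBP and the unmethylated control have fallen close to the off-target level. Then gather a few hundred events across at least three slides, with frames five to ten times shorter than the typical dwell. Repeat at two or three laser powers to correct for bleaching, and account for events cut off by the movie's end.

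I wouldn't present the existing dwell times as reader kinetics, even after subtracting the control, because dye contact could also prolong specific binding. For the committee, the SPR result, your MBP control and one clean preliminary dataset would make a convincing account.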